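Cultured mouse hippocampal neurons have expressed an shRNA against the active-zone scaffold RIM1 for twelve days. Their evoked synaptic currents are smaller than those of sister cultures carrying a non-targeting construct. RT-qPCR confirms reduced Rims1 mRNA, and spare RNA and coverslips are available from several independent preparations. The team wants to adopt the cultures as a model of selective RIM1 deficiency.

**1. What must be measured before calling the model selective?**

The team must measure partners whose loss would also weaken transmission, starting with Unc13a, Rimbp2, Rims2, Cacna1a and Cacna1b. Sustained silencing of one release component can deplete another almost as strongly as direct targeting. In fly motor neurons, for example, Rbp RNAi can remove about half of unc-13 mRNA. Testing only Rims1 and predicted off-targets would miss such a change. Whether mouse transcripts behave similarly needs testing.

**2. How should the measurements be judged?**

For every gene, take E^(control Ct − shRNA Ct), where E is the fold amplification each cycle. Divide by the geometric mean of the same term for validated reference genes. A partner counts as spared only if its confidence interval across preparations excludes a meaningful reduction. Stain the coverslips to check protein at active zones.

**3. What follows if Munc13-1, the Unc13a product, is reduced?**

The cultures model a combined deficiency. Direct Unc13a knockdown provides a benchmark, a non-overlapping Rims1 shRNA tests for off-target silencing, and restoring Munc13-1 tests its contribution to the smaller currents.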